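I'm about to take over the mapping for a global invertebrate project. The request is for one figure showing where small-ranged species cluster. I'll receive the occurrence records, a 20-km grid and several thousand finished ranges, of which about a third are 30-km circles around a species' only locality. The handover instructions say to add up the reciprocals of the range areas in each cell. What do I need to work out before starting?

I should first see which species will control the sum. A circle covers 2,827 km², so in any cell it touches it is worth about 35 species with ranges of 100,000 km². With so many circles, I can expect them to take over and pepper the figure with isolated dots. Those might be places where somebody happened to collect, though some might hold real local endemics.

Could I just impose a minimum area? A floor of two circles still leaves a ratio of 18. Using 1/(A + c), with A as range area and c = 60,000 km², lowers it to 2.5, so I'll start there.

I'll sum those weights, work in an equal-area projection and mark the upper tenth of land. Then I'll put versions with c = 0, 15,000 and 120,000 alongside, with record density and known endemic areas on top. Overdoing c would just give me richness again. If the dots' species are missing from well-searched surroundings, I'll damp lightly or not at all. If nobody has sampled around them, I'll take a c that dims the dots and spares the known small centers.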